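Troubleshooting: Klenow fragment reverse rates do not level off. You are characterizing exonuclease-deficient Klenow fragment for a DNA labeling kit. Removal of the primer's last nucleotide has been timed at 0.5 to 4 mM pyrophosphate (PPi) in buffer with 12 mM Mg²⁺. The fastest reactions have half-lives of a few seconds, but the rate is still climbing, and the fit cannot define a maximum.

Extend the titration to about twice Kd,app. Premixed Mg-PPi precipitates above roughly 5 mM, but takes about 30 seconds to do so. Put PPi with metal-free enzyme–DNA, start with Mg²⁺, and finish sampling within 20 seconds.

Fit uncorrected rates to k = kmax[PPi]/(Kd,app + [PPi]). If nucleotide release limits the rate, the curve can hold with PPi near total Mg²⁺, and scaling by calculated metal occupancy predicts a false collapse.

This behavior is established for only one polymerase, so time turbidity in your buffer and repeat any falling rates with extra Mg²⁺.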